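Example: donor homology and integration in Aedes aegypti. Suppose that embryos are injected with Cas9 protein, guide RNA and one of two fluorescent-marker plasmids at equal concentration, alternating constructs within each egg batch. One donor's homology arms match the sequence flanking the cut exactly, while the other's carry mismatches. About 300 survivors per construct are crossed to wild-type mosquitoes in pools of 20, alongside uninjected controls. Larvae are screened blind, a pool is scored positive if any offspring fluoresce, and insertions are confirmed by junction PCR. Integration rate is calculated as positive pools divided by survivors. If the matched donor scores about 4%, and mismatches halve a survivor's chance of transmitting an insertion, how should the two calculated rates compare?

Start by turning the rate back into pools. Three hundred survivors in groups of 20 make 15 pools, so the highest rate this calculation can return is 15/300, or 5%. A score of 4% means that 12 of the 15 pools were positive.

A pool counts once whether it holds one founder or several. That would hardly matter if positive pools were rare, because nearly all would contain a single founder. With 80% positive, however, many must contain two or more, and we need to allow for them before halving anything.

Let p be the chance that a survivor transmits an insertion, and assume that survivors do so independently. A pool is negative only when all 20 fail, so (1 − p)^20 = 3/15. This gives p of about 7.7%, or roughly 23 founders, of which the scoring counted only 12.

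Mismatches halve that probability to about 3.9%. The chance of a positive pool then becomes 1 − (1 − 0.039)^20, or about 55%. We therefore expect about eight positive pools, and a calculated rate of 8/300, or 2.7%.

Both rates are underestimates, but the better donor loses a larger share of its founders to pooling, so the error does not cancel in the comparison. Blind screening and junction PCR establish that the positives are real, without revealing how many parents produced them. A difference of twelve pools against eight could also easily arise by chance, so a real twofold effect might be dismissed. Crossing survivors individually or in much smaller pools would preserve more of the difference.

As designed, the calculated rates should be about 4% for the matched donor and 2.7% for the mismatched donor. The mismatched donor will appear roughly two thirds as efficient, although it is really only half as efficient.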